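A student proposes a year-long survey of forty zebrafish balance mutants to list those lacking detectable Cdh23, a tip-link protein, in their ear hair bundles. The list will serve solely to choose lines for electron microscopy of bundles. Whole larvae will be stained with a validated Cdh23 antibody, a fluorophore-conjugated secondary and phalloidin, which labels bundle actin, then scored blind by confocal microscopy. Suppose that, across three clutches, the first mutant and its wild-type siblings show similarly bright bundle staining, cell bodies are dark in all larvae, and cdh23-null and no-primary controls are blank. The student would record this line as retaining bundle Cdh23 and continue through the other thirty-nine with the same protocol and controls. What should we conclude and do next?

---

Each line ends up as a yes or no entry. A yes requires that antibody reaches the ear, binds Cdh23 and produces a signal that the scorer places in a bundle, so the question is whether that signal could appear without the protein.

Phalloidin is the obvious candidate, because bundles are packed with actin and its fluorescence could spill into the antibody channel. However, that would also light up the no-primary controls, which are blank. The same result excludes autofluorescence and a sticky secondary. The primary might recognise another bundle protein, but then the cdh23-null bundles should stain, and they do not. Protein trapped in the cell could be mistaken for bundle signal, except that the cell bodies are dark and phalloidin shows where the bundles are. Blind scoring across three clutches makes a fluke unlikely.

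Could Cdh23 be present while tip links are broken? It could, since confocal staining does not resolve intact links, and similar brightness need not mean identical amounts. But the entry claims only that detectable protein remains in the bundle. That is precisely your stated basis for choosing lines, and nobody is concluding that this mutant has normal structure.

For later lines, the error could run the other way, with a blank caused by poor penetration, ageing antibody or missing bundles. Wild-type siblings stained alongside will expose a failed run or drift over the year, and phalloidin will show whether there are bundles to score. Any line listed as negative then goes to electron microscopy, where its bundles will be examined directly anyway.

None of these possibilities undermines the survey, and I am confident in the student's reading. Record this line as retaining bundle Cdh23, leave it off the list, and continue through the other thirty-nine with the protocol and controls unchanged.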